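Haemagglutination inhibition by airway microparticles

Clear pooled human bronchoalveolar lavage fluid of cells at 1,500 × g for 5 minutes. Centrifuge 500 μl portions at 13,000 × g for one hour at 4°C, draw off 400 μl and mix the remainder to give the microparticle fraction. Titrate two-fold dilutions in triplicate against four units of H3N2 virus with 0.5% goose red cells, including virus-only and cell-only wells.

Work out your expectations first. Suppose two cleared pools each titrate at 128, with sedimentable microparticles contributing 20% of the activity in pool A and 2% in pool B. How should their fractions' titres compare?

A tenfold difference in microparticle activity might suggest a tenfold difference between the fractions, but this depends on what the retained 100 μl contains. With complete sedimentation and recovery, it holds the particles from 500 μl, concentrated fivefold. It also holds lavage fluid, whose soluble inhibitors, such as non-sedimenting mucins and surfactant protein D, remain at their original concentration. Drawing off 400 μl reduces their amount, but titre measures concentration, and there is no wash.

For pool A, the soluble contribution is 0.80 of the starting activity and the particles contribute 5 × 0.20 = 1.00. The expected titre is 1.80 × 128, or about 230. For pool B, the contributions are 0.98 and 5 × 0.02 = 0.10, giving 1.08 × 128, or about 138. These estimates assume that the activities add.

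Identical handling does not make the carryover cancel, because it adds a large background to both sides of the ratio. Soluble material supplies about 44% of the activity in fraction A and 91% in fraction B, compressing a tenfold difference to about 1.7-fold. Neither the virus-only nor the cell-only wells would reveal this.

The fractions should therefore titrate alike or one well apart, with B at about 128 and A at 128 or 256, a difference within ordinary reading error. Both will look strongly inhibitory, although B's particles do very little. To measure the particle contribution, the pellets should be washed thoroughly, resuspended in 100 μl of buffer and titrated alongside the original supernatant and final wash. With full recovery, the expected activities would then be about 128 for A and 13 for B, the latter reading as 8 or 16, three to four wells apart.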